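"We deleted the restriction system and plasmids got in no better, so it wasn't keeping them out." That sounds reasonable, and it can be quite wrong. Deleting the whole bacterial system also removes a methylating enzyme, whose loss can switch on another nuclease. Incoming methylated DNA is still destroyed, by a different defence. Whenever you count only what happens at the end, a replacement can pass for the original.

Now come over to the electrophysiology rig.

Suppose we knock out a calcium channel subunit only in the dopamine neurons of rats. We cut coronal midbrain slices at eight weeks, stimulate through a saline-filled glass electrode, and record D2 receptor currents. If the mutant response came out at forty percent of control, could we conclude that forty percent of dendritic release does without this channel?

Again we have taken away one route and measured a total, and any route left standing will shrink the apparent damage. Our channel is the restriction system, and our current is the destruction of DNA. What is the other nuclease? Suspect norepinephrine axons, which an electrode can fire and whose transmitter activates D2 receptors. Forty percent would then be too generous. Notice one difference, though: these axons need no awakening, so we must deal with them in controls as well.

In mouse slices they supply a small share of the normal current, but can supply around half after a dopamine neuron-specific deletion. For our rats, we have to find out. Give both genotypes 1 µM UK14,304 for about eight minutes, to inhibit the axons through their α2 autoreceptors. Follow with the antagonist idazoxan, also 1 µM, which should bring back anything the drug removed. The amplitudes to compare between genotypes are those recorded in UK14,304.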